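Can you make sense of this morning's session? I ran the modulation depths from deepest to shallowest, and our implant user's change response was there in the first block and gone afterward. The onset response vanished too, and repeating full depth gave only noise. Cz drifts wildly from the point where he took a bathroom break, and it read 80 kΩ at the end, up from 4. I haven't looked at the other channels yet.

Most likely Cz lost contact during the bathroom break. The drift and the jump from 4 to 80 kΩ point to a lifted electrode or tugged lead. Shallower modulation could remove the change response, but it wouldn't remove the onset response or make the full-depth repeat fail.

Look at FCz, Fz, C3 and C4, or whichever neighbors you have, on either side of the break. If they stay clean and show an onset response, only Cz failed and the session is probably recoverable. Drop it and analyze every block from the same neighboring channels, excluding Cz from any average reference. If Cz was the recording reference, try re-referencing to the mastoid opposite the implant, which can work provided nothing saturated.

If all the channels drift, the cap probably shifted or the reference or ground loosened too. Re-referencing may rescue a bad reference, but widespread contact loss means repeating those blocks.

If the others are clean but have no onset response, check for the implant's stimulation artifact. Its disappearance after the break suggests that the coil or cable wasn't reconnected properly, while artifact at the wrong time suggests a trigger problem. If it's unchanged, drowsiness is the next candidate. Also check that the break came straight after the first block, since Cz failing then can't explain an earlier loss. Treat any unrecoverable blocks as missing data, because they say nothing about his sensitivity.

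Before the next session, re-prep Cz and swap the electrode if it won't come down to about 5 kΩ. Secure the leads with some slack, and after every break recheck impedances, cap position and the coil, and confirm that he hears the stimulus at the same loudness. Interleave the depths in blocks of about five minutes, with full depth in each, so that a fault or fatigue can't masquerade as a threshold. A running average of the onset response for each block will then warn you while he's still in the chair.

Even with good contact, implant users' change responses often vanish below full depth while modulation is still encoded, which can inflate thresholds. For the shallower depths, modulate at 40 Hz and test the steady-state response in the modulated part of the same trials. Implant artifact can mimic it, so sample fast enough to interpolate across each pulse, and check that the phase slope across 34 to 43 Hz modulation implies a delay of 30 to 50 ms rather than near zero.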